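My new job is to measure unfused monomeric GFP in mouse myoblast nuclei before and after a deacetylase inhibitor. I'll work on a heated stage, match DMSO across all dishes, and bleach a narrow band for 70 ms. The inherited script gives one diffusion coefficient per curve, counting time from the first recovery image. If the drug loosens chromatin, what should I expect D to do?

A solvent effect is the obvious objection, but every dish gets equal DMSO. I'm less comfortable with asking one coefficient to speak for every molecule. When a measurement exaggerates a lagging minority, merely losing that minority makes the majority seem faster.

Any slow GFP will remain in the band and be bleached especially hard. If controls have around 4% and the drug releases it, D could rise appreciably with no gain in the fast D. I might therefore see a rise and wrongly credit easier movement throughout the nucleus. I can't count on it, because some groups find this pool and others find none.

To learn which applies here, I'll replace the script with a simulation of the 70 ms bleach and the actual imaging delay, bounded by the nuclear outline. Each condition gets a one-component fit first. I'll inspect early residuals averaged over nuclei, and admit a slow pool, starting near 1 µm²/s, only where it corrects a discrepancy that recurs between experiments. Then I'll test the drug's effects on fast D and slow fraction separately.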